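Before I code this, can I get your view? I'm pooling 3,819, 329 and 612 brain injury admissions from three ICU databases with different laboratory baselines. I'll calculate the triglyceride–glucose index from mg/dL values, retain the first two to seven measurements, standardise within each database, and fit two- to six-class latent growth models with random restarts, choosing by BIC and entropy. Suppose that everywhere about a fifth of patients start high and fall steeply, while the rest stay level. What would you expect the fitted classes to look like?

I'd expect two main classes, with about 20% starting high and falling steeply and about 80% staying level. Could the pooling create classes of its own? The largest database supplies 80% of admissions, so it will dominate the estimates, but you're supposing the same pattern everywhere, so it pulls towards the right answer. The index is logarithmic, which turns proportional laboratory differences into offsets, and standardising within each database removes those. With one mean and standard deviation per database, the falls are preserved. BIC might split the level group by height, and patients with only two measurements will be assigned less confidently, but the falling class should appear in all three cohorts. I'd go ahead and code it.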